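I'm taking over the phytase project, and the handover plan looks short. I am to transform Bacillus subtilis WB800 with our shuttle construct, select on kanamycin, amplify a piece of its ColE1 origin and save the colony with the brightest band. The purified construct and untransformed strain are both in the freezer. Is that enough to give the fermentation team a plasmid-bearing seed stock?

Most people would start with that backbone PCR, but I can't trust it here. WB800N carries chromosomal ColE1 origin, bla and tetA sequences, and its parent WB800 very likely does too. The band could come from the host, and my construct may integrate through the shared DNA, leaving resistant cells without free plasmid.

I'll use primers that leave untransformed cells blank, then compare uncut and digested minipreps from several colonies with the purified construct. I'll hand over only a clone with free plasmid and a matching digest.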